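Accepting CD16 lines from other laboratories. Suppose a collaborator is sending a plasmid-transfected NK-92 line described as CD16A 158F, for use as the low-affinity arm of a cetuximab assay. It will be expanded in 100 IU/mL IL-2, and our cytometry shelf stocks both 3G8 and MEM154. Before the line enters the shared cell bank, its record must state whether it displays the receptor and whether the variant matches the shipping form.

1. Prepare cDNA and sequence across position 158, because this establishes the variant. Known-genotype samples must read correctly, and controls lacking template or reverse transcriptase must be clean.
2. Stain with 3G8 and an isotype control, because a transcript does not prove surface expression.
3. Never accept weak MEM154 staining as confirmation of F. Although it types fresh donor NK cells, this antibody also stains 158V NK-92 transfectants weakly, so a mislabelled shipment could pass.
4. Bank the line as 158F only if it sequences as F and is 3G8-positive.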